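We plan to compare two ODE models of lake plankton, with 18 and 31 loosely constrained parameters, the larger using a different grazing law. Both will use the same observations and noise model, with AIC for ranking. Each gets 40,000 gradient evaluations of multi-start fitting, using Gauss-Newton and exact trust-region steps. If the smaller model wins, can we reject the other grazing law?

Most people would worry that extra parameters confer an unfair advantage, but AIC already charges for those. I am more interested in your seeking a perfect solution to an imperfect local description. Doing so can steer a search toward whatever the description gets wrong.

Here the description is the Gauss-Newton quadratic, and mediocre steps drain a fixed budget. If the larger model never reaches its best fit, its AIC will be too high, and you could discard a sound grazing law.

Exact subproblem solutions can find the best fit less often per gradient evaluation than solutions in the gradient–Newton plane, probably because Hessian errors affect them more. That comes from biochemical models, and labs disagree, so check whether it extends to plankton. Give both solvers the same starting points for each model. Tally finishes within two negative log-likelihood units of that model's pooled best, and inspect the tally alongside its ratio to gradient evaluations. Use the plane unless it is clearly beaten, and interpret AIC once both best fits recur.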